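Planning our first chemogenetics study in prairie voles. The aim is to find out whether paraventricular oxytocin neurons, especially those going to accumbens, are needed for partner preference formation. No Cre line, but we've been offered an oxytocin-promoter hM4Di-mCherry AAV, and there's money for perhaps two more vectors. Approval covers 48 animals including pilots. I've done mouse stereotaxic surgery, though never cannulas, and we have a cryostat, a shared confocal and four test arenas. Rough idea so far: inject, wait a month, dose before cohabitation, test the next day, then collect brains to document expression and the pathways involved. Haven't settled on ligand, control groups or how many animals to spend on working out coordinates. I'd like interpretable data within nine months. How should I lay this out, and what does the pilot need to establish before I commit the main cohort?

I'd silence PVN oxytocin neurons first. Projection specificity needs accumbens retrograde Cre plus oxytocin-promoter, Cre-dependent hM4Di, which would stretch 48 animals.

1. Buy a matched, unfused mCherry control, choose one sex, and check whether partners and strangers count toward approval.
2. In months 1 to 3, use four voles for coordinates and eight to establish bilateral expression, roughly 90% oxytocin colocalization, inhibition (slices or Fos), and preference after your planned cohabitation.
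3. In months 4 to 7, compare 18 hM4Di with 18 controls. Give everyone deschloroclozapine (pilot 0.1 mg/kg IP) before six hours of cohabitation, redosing midway. Males may need longer. Test for three hours the next day, drug-free.
4. Finish with blinded histology, using preset exclusions.

Stain both groups for mCherry, confirm similar soma labeling, and map pathways from the controls. Fused hM4Di-mCherry can be undetectable in some axons whose output may still fall when their somas are inhibited. Accumbens fibers would justify a projection-specific follow-up.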